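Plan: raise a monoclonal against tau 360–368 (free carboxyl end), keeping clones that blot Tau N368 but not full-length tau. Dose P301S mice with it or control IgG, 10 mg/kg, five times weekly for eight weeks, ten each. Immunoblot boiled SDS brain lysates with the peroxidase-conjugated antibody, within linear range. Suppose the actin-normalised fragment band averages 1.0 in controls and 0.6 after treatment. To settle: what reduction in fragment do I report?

Let's start with what a quantitative blot relies on. The band must be the intended protein, its epitope must be equally accessible in both groups, and extraction must sample it comparably. Our brains are unusual because they contain abundant uncut tau, the treatment antibody and tau aggregates.

Uncut tau does contain residues 360–368, so could we be measuring that? In the intact protein, residue 368 continues into a peptide bond, while the fragment ends in a free carboxyl group. We kept only clones that distinguish those forms on a blot, which is the format we are using. The gel also separates the fragment from its longer parent. Any residual cross-reaction would have to be substantial and run at the fragment's position to change our number, which is unlikely.

Next, we dose and detect with the same antibody. In a native assay, bound treatment antibody could hide the epitope and mimic clearance. Here, boiling in SDS unfolds the antibody and breaks up the complex, and electrophoresis separates the components. Mouse IgG heavy chain can run near tau fragments, but direct peroxidase conjugation means we have no anti-mouse secondary to reveal it. Neither effect should contribute appreciably.

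Finally, could the fragment have moved into aggregates that we fail to extract? That would be a serious concern with a mild-buffer supernatant, but boiling SDS recovers much of the aggregated tau too. Treatment would have to drive a large share of the fragment into a resistant pool, and we have no reason to expect that.

With signals in the linear range, we calculate (1.0 − 0.6)/1.0 and report a 40% reduction in actin-normalised Tau N368 in SDS brain lysates relative to control IgG, with its confidence interval from the ten mice per group.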